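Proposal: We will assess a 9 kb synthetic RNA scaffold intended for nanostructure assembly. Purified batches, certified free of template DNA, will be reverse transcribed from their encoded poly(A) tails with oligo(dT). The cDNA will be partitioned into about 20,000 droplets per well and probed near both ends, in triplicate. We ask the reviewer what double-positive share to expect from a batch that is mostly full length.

Review: Leftover template would ordinarily be my first query, since it mimics complete RNA, but your certification answers it. The weaker point is that a molecule earns its pass only if a copying process travels its whole length. In such a test, the copier's failures are added to the material's real defects, and longer distances offer more chances to fail.

Each time your reverse transcriptase quits before the 5′ assay, a whole scaffold will register as a 3′ fragment. With oligo(dT) at this length, readings of roughly 30% or lower are possible from mostly intact RNA. I can't give a figure for your scaffold, but you risk spending months repairing a synthesis that works.

Hexamers would also lose the connection between the ends. I recommend one-step RT-ddPCR, with reverse transcription inside the droplets and linkage Poisson-corrected for coincidental occupancy. On purified synthetic RNA this long, a two-region assay can land near the electrophoretic value. It too may overlook a region, perhaps more often on a tightly folded scaffold, and the differences between labs' results remain unexplained. Please establish one batch's integrity by denaturing electrophoresis, and validate your chosen workflow on that batch before setting an acceptance limit.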